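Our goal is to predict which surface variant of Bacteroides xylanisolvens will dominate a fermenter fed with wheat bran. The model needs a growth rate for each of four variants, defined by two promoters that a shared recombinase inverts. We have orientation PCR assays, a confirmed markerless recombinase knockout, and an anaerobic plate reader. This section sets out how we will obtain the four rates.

Each rate requires a locked strain, and further knockouts would probably repeat the culture's prevailing variant. We will instead reshuffle our existing knockout by expressing the recombinase from a replicating shuttle plasmid, which can abolish the native orientation bias. That effect has a narrow evidence base, so we will maintain selection until PCR, compared with knockout and wild type, shows ample ON and OFF forms at both promoters.

Several cultures will then be passaged without antibiotic to shed the plasmid and fix their states. We will genotype ln(0.05)/ln(1 − p) sensitive clones, taking p as the rarest variant's frequency estimated by qPCR. Any variant we cannot recover will be built by allelic exchange.

Independent isolates will serve as replicates once we have verified plasmid and gene loss, stable orientations, switch sequences, and transcripts from both loci. Rates will come from the slope of log optical density during exponential growth. If any variant clumps or settles, we will measure total cell protein for all four instead.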